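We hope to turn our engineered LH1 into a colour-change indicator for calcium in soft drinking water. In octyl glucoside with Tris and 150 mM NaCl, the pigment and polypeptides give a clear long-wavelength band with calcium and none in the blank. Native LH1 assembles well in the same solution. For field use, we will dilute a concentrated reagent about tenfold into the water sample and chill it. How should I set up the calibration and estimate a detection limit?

Your detection limit depends on the blank, and yours may be empty only because of the NaCl. A barely stable LH1 can lose calcium-free assembly by an ionic strength of about 0.06 M, yet assemble near 0.02 M. Dilution into soft water crosses that range and could produce false positives. Native LH1 is too salt-tolerant to reveal this.

First, prepare 50 mM Tris from 435 mg base and 221 mg hydrochloride per 100 mL, adding nothing to adjust it. Phosphate is unsuitable because it raises ionic strength and precipitates your analyte. Reconstitute at your best detergent concentration, then compare an untreated portion with portions containing 5 mM CaCl₂ or 15 mM NaCl, which add equal ionic strength. Read LH1 relative to free pigment at 4 °C.

Next, repeat across a range of NaCl concentrations, since this effect is not well mapped across constructs. Calculate each condition as I = ½Σcz², using every ion's molarity and charge.

If the low-salt blank assembles, you are measuring an enhancement above a salt-sensitive background. Match ionic strength across standards and samples, and estimate the detection limit from replicate blanks under those conditions.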